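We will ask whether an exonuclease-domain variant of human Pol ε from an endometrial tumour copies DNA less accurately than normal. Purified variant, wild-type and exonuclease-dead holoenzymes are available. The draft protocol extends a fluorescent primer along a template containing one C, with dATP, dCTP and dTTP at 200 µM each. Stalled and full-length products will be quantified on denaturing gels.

Ordinarily, wild-type levels of read-through would be scored as intact proofreading. At C this is unsafe, because wild-type Pol ε passes about as readily as exonuclease-dead enzyme, mainly by inserting A. Our primary comparison will therefore use a single template A, G or T, omitting its complement and retaining 200 µM of each other dNTP. Activity-matched enzymes will receive a several-hundredfold DNA excess. The endpoint will be 100 × full-length / (full-length + stalled). Because evidence is limited and laboratories disagree, we will verify that the controls separate before classifying the variant.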